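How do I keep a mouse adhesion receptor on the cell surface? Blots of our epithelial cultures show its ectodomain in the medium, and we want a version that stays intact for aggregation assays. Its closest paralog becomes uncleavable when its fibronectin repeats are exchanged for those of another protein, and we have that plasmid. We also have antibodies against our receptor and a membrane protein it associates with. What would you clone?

Most people would copy the paralog's swap, but that can miss the cleavage site and disrupt partner binding. In cultured cells, the Frazzled swap that protects fly Robo1 leaves Robo3 cleavable and unable to detectably bind RPTP69d, which boosts its surface abundance. That precedent is narrow, so test your own protein.

Identify the cut terminus by mass spectrometry and make small substitutions nearby. At matched expression, require less released ectodomain and a lower fragment / (fragment + full-length) than wild type. Also require normal partner co-immunoprecipitation and normal surface-to-total ratios with and without added partner.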